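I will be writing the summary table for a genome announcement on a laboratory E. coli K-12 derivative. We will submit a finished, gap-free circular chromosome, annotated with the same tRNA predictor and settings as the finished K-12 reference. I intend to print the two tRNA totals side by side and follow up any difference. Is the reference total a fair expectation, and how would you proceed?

Yes, use the full reference total. It becomes a misleading target with fragmented drafts: K-12 assembled from unpaired 400-base reads with Newbler and ordered with SynMap shows only about half its tRNA genes, with nearly all the others belonging to clusters and rRNA operons at contig breaks.

Your chromosome will be finished and gap-free, so it has no breaks at which genes could go missing and no unplaced contigs to leave out. Using the same predictor and settings also makes the two totals directly comparable.

Count the predictions in each genome, treating any flagged pseudogenes the same way, and give the software version and settings in a footnote. If the totals differ, align the chromosomes, find the loci responsible, and confirm each change in the reads as you would any other variant. A confirmed gain or loss deserves a sentence in the announcement.

Go ahead with the table as planned, print both totals without adjustment, and treat any confirmed difference as a feature of your strain.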